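Nine hundred slow pulses will weaken the synapses in a rat brain slice, but only once it has rested for hours. Aged tissue needs longer, for reasons that remain unsettled. Test at four hours and you see an age deficit that has largely gone by six.

Prion-infected slices from ordinary mice lose neurons many weeks after prion levels stop rising. Borrow your endpoint from faster slices that overproduce prion protein, and you find no damage. In both cases, the quick specimen sets the deadline and the slow one is marked incapable.

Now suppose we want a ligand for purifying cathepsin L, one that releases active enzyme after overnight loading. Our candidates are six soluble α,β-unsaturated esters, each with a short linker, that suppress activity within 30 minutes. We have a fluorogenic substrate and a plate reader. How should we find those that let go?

We are about to judge that something never happens, having watched for a limited time. Anything slow enough will pass that test. Here, lost activity is like the prion plateau, an early event that doesn't date the later one. An ester probably binds tightly first and bonds permanently hours afterwards, so a quick test could select a ligand that traps our enzyme.

Don't let progress curves set the waiting time. Incubate 100 nM enzyme with 500 nM ester for both 1 and 12 hours, then dilute 100-fold into substrate at five times Km. Divide each final rate by that of an equally aged vehicle control, and keep only candidates whose recovery stays substantial and stable.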